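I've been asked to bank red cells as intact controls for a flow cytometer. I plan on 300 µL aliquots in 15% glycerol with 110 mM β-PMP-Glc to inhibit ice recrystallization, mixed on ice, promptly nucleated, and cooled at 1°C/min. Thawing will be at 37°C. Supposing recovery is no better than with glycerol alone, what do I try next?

I'm treating the additive as ready to work the moment it's in the tube. But there are cells in there as well as ice, and a protectant given under the wrong exposure conditions can injure them.

My cold, quick mix is such a condition for this glucoside. It leaves integrity 10–20 points below glycerol alone, so I'd blame the compound for my handling. Perhaps it needs warmth to enter cells, though neither uptake nor the cause of injury is established.

Could I just use half? No: 55 mM can also fall below the control. I can't count on partial exposure giving partial protection.

So I'll keep 110 mM and give each tube 10 minutes at room temperature, with staggered starts. Around that I'll compare 0, 5, 10 and 30 minutes, warm and cold, against matched glycerol controls. Post-thaw integrity should peak at 5–10 warm minutes, and I'll confirm that before filling the bank.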